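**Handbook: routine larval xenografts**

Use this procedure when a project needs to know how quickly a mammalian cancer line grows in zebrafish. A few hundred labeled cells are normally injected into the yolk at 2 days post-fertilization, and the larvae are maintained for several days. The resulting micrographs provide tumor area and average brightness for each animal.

1. Pilot yolk alongside a second site under matching conditions. Outcomes vary between labs, and cells that flourish elsewhere may grow, idle, or dwindle in yolk.
2. Record calibrated burden (area × average brightness, all foci included) every day, because endpoints can conceal reversals. B16 melanoma can nearly double before apparent rejection at 5 to 6 days post-fertilization.
3. If the pilot peaks, fix that day and report peak/start and end/peak, since one rate would mix gain with loss.
4. Otherwise, report end/start, because a peak is never guaranteed.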